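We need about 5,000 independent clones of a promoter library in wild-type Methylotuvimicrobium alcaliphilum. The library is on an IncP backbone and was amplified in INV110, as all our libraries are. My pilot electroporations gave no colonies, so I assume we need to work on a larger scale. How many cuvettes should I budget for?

The usual answer is to pool more pulses, but that repeats the likely fault. INV110 lacks Dam and Dcm methylation, and such DNA may not transform this species at all. Reamplify the original library in Dam⁺ Dcm⁺ TOP10. Because the evidence is limited, repeat the pilot about three times with both preparations. Divide 5,000 by the new yield per cuvette, corrected for the fraction plated, to get your budget. If yields stay low, consider a recipient cured of its native plasmid, which may hinder IncP vectors even when they arrive by conjugation.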